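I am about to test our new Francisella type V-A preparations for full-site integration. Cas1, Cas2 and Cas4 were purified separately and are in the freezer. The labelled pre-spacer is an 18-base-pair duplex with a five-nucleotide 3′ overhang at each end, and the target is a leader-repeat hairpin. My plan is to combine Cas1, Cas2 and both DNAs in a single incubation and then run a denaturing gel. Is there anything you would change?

Go ahead with the single incubation. Order of addition matters when a pre-spacer has long overhangs that Cas4 must shorten, because separately purified Cas1 can inhibit that cleavage. Your duplex spans 28 nucleotides overall and has five-nucleotide overhangs. It already falls within the preferred ranges of 27–29 and 4–6, so nothing needs trimming. Leave Cas4 in the freezer, as pretreatment could only put a good substrate at risk.

Use 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. Combine about 10 nM pre-spacer, 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin. Keep that excess of Cas2, since it favours joining at both sites. After 30 minutes at 30 °C, stop with EDTA and proteinase K.

Load size markers and a protein-free control, and distinguish half-site from full-site products by their lengths. If the lanes show no product, check the annealing, the target and the activity of Cas1 and Cas2.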